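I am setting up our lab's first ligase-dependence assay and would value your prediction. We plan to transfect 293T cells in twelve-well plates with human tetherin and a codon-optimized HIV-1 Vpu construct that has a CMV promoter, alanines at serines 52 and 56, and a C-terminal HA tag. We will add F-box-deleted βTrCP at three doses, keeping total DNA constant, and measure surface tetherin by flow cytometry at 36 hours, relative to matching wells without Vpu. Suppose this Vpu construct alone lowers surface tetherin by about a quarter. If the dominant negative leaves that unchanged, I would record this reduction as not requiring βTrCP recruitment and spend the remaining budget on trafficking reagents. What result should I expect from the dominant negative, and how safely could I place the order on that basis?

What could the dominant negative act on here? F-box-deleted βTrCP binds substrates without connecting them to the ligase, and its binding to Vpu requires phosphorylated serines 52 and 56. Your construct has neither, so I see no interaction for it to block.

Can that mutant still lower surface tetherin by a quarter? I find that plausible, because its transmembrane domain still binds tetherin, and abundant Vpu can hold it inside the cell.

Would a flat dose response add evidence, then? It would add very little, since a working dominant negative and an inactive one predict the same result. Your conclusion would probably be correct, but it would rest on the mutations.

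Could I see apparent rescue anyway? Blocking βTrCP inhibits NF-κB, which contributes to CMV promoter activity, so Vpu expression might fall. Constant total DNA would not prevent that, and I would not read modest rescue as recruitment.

Does it matter, then, that the titration is such weak evidence? It would if this Vpu had an intact docking site, because failed rescue might then mean only that the block was incomplete. Here, alanines cannot be phosphorylated, and neither codon optimization nor an HA tag supplies a replacement site. There is no recruitment for the dominant negative to overlook, so a more thorough removal of βTrCP would not change what you record.

Is trafficking a sensible place to spend the money? You are measuring loss from the cell surface, caused by a protein that can still bind tetherin but cannot bring this ligase to it. Slower delivery or reduced recycling is the natural next hypothesis, and testing that is what the reagents are for.

I expect the reduction to stay near a quarter at all three doses, each compared with its matching wells without Vpu, and I am highly confident that there will be no specific rescue. Record the reduction as not requiring βTrCP recruitment, citing the two substitutions as the reason, and place the order. Keep the statement to this construct, since it does not tell you what wild-type Vpu requires.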